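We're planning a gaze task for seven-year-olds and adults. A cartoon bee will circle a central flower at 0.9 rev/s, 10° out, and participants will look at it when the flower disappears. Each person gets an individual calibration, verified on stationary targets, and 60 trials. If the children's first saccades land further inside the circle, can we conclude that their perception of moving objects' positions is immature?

Best answer: People will query calibration in children, but you're verifying it for everyone. My concern is that you infer what someone sees from how they move. Groups can differ in executing a response while perceiving the same thing, particularly when the response is under strain.

Your bee travels at 57°/s, where even adults' saccades cover only about 70% of the radius. Why is uncertain, though saccade programming seems involved. Children may be affected more or less, so the difference could be motor, and you might wrongly label it perceptual.

Adult saccades undershoot well below the attentional tracking limit of about 2 rev/s, and linear speed appears to govern how much. Pick your speed from acceptable gain (amplitude/radius). For 0.85, start near 20°/s, which is 0.32 rev/s on your circle, with the rate falling in inverse proportion on larger ones. That figure isn't established for children. Pilot both ages at 0, 10, 20 and 30°/s, keeping short saccades, and use a speed at which both meet your criterion. Even then, don't read leftover undershoot as perceived position.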